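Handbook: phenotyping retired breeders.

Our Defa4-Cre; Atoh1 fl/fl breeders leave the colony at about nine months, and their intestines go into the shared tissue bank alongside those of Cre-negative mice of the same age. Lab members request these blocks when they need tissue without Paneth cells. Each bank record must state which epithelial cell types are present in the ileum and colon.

1. List every lineage that needs Atoh1, including goblet and enteroendocrine cells. Copying "Paneth-deficient" from the cage card is inadequate because this cross loses cell type specificity with age.
2. Provisionally record the ileum as mostly enterocytes, depleted of Paneth, goblet and enteroendocrine cells. Record the colon as retaining its usual lineages, because the loss stays regional.
3. Stain for lysozyme, MUC2, chromogranin A and DCLK1, since lysozyme alone cannot reveal wider loss. Mount the animal's own colon alongside to show that the last three stains worked.
4. Score ileal tuft cells separately, as they can form without Atoh1.
5. Count cells per crypt-villus unit against age-matched controls, and repeat in younger mice to find when our colony changes. Onset is uncertain because the evidence is limited and comes from animals overexpressing TNF.
6. Label blocks by the cells actually missing. Those with broad loss suit comparisons of small intestinal and colonic secretory function. Direct Paneth-specific requests to validated mice aged 6–10 weeks, and recommend confirmation by an independent ablation method.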